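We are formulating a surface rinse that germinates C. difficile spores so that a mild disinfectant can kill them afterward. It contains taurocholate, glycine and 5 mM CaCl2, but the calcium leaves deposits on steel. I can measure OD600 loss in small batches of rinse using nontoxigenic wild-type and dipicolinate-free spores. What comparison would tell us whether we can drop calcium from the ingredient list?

Simply omit the CaCl2 from one batch, leave its water and other ingredients untreated, and compare it with the complete rinse. A rigorously depleted batch would answer a different question. Spores seem to need a few micromolar calcium, perhaps as a cofactor, so that batch could fail even if your millimolar supplement is unnecessary.

Test the dipicolinate-free spores, because crowded wild-type spores share released calcium. Their OD falls by only about a third at most, so include a nongerminating control and inspect weak responders microscopically. Germination without the supplement shows that the calcium signal is dispensable, although you must still judge whether it is fast enough.

Next, add 0–50 µM EGTA to separate portions of unsupplemented rinse, stepping finely through 2–10 µM. Take the lowest strongly inhibitory dose and test plain rinse, EGTA, matching CaCl2, and both. Some recovery with both, and no boost from calcium alone, points to a trace requirement. That would argue against controlling deposits with a chelator.

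The mechanism is unproven and these doses come from one strain background in HEPES/NaCl, so titrate again whenever the formulation changes.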